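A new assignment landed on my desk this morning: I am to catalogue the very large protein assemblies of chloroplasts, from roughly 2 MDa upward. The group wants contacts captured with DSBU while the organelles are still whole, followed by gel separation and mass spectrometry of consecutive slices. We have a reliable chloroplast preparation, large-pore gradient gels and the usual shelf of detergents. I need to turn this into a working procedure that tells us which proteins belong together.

My instinct is to protect fragile complexes with digitonin, but the order of operations matters. Once chloroplasts are cross-linked, getting material out becomes the hard part, and digitonin releases less as DSBU rises. Perhaps the crowded thylakoids become tied together, though that is unproven. Dodecyl maltoside is a poor fallback because it mostly yields species under 2 MDa, and Triton X-100 helps only partly. I will therefore extract with SDS and trust the links to keep assemblies joined.

1. I will bring the chloroplasts to 0.3 µg chlorophyll per µL and give them two hours at room temperature with 1 mM DSBU, at 10% final DMSO.
2. To reach 1% SDS, I will add an equal volume of 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA.
3. I will wait 20 minutes at room temperature and centrifuge for two minutes at 20,000 × g.
4. Each large-pore lane gets the equivalent of 20 µg chlorophyll. SDS provides the charge, so I will add no Coomassie.
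5. The cathode buffer gets 0.1% SDS in place of dye. The voltage climbs from 0 to 100 V in 45 minutes, then to 460 V over 18 hours.

I also need an SDS lane without DSBU to see whether the heavy signal depends on cross-linking. For tuning, I can vary DSBU from 0.5 to 5 mM at constant detergent, expecting 1–2 mM to suit. I will judge by summed iBAQ and cross-link counts per target slice, since faint lanes can still give good MS signal.

The evidence is thin and comes from Arabidopsis, so I should compare detergents on our material. Better recovery will not prove native structure or activity, and native standards give only apparent masses here. I will check that known subunits cluster and seek interprotein cross-links for new partners, remembering that a missing link excludes nothing.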